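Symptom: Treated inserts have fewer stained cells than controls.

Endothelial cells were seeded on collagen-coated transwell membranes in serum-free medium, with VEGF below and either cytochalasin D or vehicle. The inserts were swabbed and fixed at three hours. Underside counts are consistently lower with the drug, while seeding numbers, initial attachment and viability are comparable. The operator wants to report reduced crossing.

Assessment: Actin drugs can give misleading underside counts when cells cross and later detach into the well. This is chiefly a concern in incubations of a day or longer, particularly with serum in the upper chamber. A three-hour run without serum gives that population little chance to build up, so the straightforward reading is appropriate.

Action: Score the membranes by the standard procedure, express the treated counts relative to vehicle across independent repeats, and report that the drug reduced crossing under these conditions. The protocol needs no change.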